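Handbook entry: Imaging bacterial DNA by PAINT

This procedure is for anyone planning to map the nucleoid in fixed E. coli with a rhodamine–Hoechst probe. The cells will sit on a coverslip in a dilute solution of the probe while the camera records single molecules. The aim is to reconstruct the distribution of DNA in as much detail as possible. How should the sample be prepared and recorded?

Each spot appears when a probe binds DNA briefly, and its photon count limits how precisely it can be located. PBS gives usable images, but these probes are brighter in Tris with cysteamine (MEA).

1. Permeabilise with 0.5% Triton X-100 for 45–60 minutes and wash, so that the probe can enter.
2. Make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusting to pH 8.0 last. This cuts localisation uncertainty by about a third for JF503-Hoechst, and by less for the JF549 and JF646 conjugates. Include everything, since pH, salt, Tris or MEA could be responsible.
3. Titrate the probe upwards within 400–800 pM, stopping before spots overlap, because the optimum varies between preparations.
4. Record 10,000–15,000 frames under highly inclined illumination at 1–5 kW/cm². Use 20–30 ms exposures to suit the binding events, which last about as long as in PBS.
5. Merge consecutive localisations so that each event counts once.

Avoid thiols when also imaging photoactivatable proteins, which they can impair. Otherwise, use the complete recipe.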